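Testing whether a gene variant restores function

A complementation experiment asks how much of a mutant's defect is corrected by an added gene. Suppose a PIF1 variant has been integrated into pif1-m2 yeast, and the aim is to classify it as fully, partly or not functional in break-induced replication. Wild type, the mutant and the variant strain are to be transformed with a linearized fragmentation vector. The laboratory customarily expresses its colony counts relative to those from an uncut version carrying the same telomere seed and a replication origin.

The classification depends on a sound mutant baseline, which the customary control may not provide. A circle bearing a telomere seed can yield few or no colonies in pif1-m2, even though no repair is required. The baseline then becomes inflated or undefined. A variant that restores transformation by the circle would raise the denominator, and could appear to do nothing for repair even when it helps.

Use a CEN/ARS plasmid with the same marker and no telomeric sequence instead. Transform portions of each competent preparation with 100 ng of this plasmid or of linear vector. Correct the counts for the fraction plated, and calculate R as linear-vector colonies divided by control colonies. Then:

fraction restored = (R of variant − R of mutant) ÷ (R of wild type − R of mutant).

Measure all three strains with this control in at least three independent experiments. Earlier wild-type values cannot be substituted, because changing the control changes the scale.

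The incompatibility is known from one vector in S288C, and its mechanism is unproven. Pilot both circles to learn how a new variant behaves.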